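Detection can fail because other substances in a sample obstruct the step that generates the signal.

In plasma mass spectrometry, molecules must become ions to be counted. Removing most sodium can raise the signals of certain polar amino acids without adding any more of them, probably because sodium was suppressing their ionisation.

In seawater analysis, surfactants are collected in two extracts and measured with dyes. Pooling the extracts can make positively charged surfactants undetectable, probably because negatively charged ones pair with them and block the dye. Neither signal simply follows the amount present.

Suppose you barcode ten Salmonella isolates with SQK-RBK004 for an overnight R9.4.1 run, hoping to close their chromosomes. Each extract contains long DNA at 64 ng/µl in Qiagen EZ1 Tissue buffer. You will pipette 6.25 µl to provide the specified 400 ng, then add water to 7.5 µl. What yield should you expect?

This plan counts the target but ignores the liquid delivering it, whose ingredients may impede the next step.

| Case | Target | Interferent | Vulnerable step |
|---|---|---|---|
| Plasma | Amino acids | Sodium | Ionisation |
| Seawater | Positive surfactants | Negative surfactants | Dye binding |
| Sequencing | DNA | Elution buffer | Transposase reaction |

Expect a risk of fewer reads than the mass suggests, leaving chromosomes open. The analogy cannot tell you how many fewer.

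EZ1 eluate reportedly becomes inhibitory above 2 µl, with sodium azide an unconfirmed suspect, and this plan uses triple that volume. Unlike the other cases, it should need no separation. Use 2 µl of extract and 5.5 µl of water. The resulting 128 ng misses the specification, but about 125 ng can still close a chromosome.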